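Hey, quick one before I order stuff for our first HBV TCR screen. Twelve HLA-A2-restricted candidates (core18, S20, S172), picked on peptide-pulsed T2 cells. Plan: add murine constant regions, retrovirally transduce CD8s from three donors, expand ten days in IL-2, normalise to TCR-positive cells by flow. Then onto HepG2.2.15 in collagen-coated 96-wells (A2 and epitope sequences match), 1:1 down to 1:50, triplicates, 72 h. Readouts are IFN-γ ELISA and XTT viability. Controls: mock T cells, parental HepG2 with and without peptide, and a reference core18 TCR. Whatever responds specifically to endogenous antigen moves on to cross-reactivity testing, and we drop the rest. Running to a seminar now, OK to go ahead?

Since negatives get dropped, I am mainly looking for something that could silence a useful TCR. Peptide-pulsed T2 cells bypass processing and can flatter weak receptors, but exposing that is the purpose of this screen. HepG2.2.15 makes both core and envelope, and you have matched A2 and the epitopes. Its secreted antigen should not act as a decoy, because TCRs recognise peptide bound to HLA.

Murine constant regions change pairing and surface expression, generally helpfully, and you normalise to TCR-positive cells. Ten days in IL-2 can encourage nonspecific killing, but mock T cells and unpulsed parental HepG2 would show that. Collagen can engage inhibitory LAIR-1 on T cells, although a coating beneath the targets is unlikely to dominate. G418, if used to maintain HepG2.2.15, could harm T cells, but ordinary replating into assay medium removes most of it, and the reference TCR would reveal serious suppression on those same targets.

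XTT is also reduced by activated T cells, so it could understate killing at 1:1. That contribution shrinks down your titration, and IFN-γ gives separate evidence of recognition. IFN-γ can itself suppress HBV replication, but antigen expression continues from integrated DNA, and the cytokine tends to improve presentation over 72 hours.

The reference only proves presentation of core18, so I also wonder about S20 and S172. If every TCR against one of them came back negative, could you tell poor receptors from a poor target? Making envelope protein does not guarantee that each of its peptides reaches A2 in useful amounts. That depends on how much antigen the line makes and how it processes that particular sequence. Pulsed HepG2 skips both steps, so all your controls could pass while HepG2.2.15 displayed too little of one epitope. You would then discard that whole group, including receptors that might recognise infected cells. I cannot tell from the plan whether this will happen, but the decision is final and a second target is cheap.

Order with one addition: an unrelated line expressing plenty of envelope, such as HLA-A2-positive HeLa transfected with full-length, sequence-matched S, with untransfected cells as its control. Run it alongside HepG2.2.15 at the same 1:1 to 1:50 ratios and advance specific responders on either. Drop a nonresponder only when it fails on a target that another TCR against the same epitope recognises without added peptide.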